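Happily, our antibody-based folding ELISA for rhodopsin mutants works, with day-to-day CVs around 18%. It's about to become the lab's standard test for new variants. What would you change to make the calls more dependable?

I would first express every result as folded signal per unit of total opsin, relative to wild type on the same plate, if you don't already. Measure total in parallel wells with a conformation-independent antibody such as 1D4, using an N-terminal antibody for variants that alter the C terminus. Run three or four dilutions in duplicate and use only the linear range.

Next, base each call on three independent transfections. An 18% CV then gives a standard error of about 10%, enough to separate 50% from 100%, but not 70% from 85%. Start with above 70% as normal, below 40% as defective and the rest as intermediate, then adjust those limits using known variants.

Every plate should also carry mock extract, P23H, a mildly defective variant and a single-use aliquot of frozen wild-type reference. Chart these controls, set plate rejection limits in advance, and overlap old and new antibody lots. Standardize harvest time, time in detergent, retinal addition and lighting, since retinal can rescue some mutants and bleached opsin is much less stable in detergent.

Detergent extraction and capture can hide defects visible in cells. This may not affect rhodopsin, so check before adopting the assay: run flow cytometry on fixed, permeabilized cells with the same antibodies and cutoffs, including ELISA passes at buried and conserved positions.

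Finally, a mutation within the epitope can mimic misfolding, so confirm those variants, any borderline calls and disagreements between formats by surface staining or pigment regeneration at 500 nm. Report an ELISA pass alone as retained antibody binding after solubilization, and remember that some pathogenic variants fold well.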